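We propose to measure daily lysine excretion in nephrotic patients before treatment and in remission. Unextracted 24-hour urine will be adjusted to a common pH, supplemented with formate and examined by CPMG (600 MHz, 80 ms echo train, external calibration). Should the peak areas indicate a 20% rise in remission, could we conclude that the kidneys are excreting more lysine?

Reviewer's comment: The treatment changes the fluid in which the measurement is made. Where large molecules are abundant, small ones exchanging rapidly with them relax faster, and emerge from an echo train weaker and broader. Remove the large ones and the signal returns.

Nephrotic urine is rich in protein, and remission urine is not. Lysine might therefore appear to rise with no change in excretion. Whether binding could explain the whole 20% needs checking.

Please estimate totals from the broadening in each spectrum. Measure a resolved lysine line at half height, and subtract its width in a protein-free standard of matching buffer, temperature and apodization. Allow for shimming by also subtracting formate's sample-minus-standard width. Multiply visible lysine by about 1 + 0.567 × the excess in Hz, the empirical factor at your settings, then multiply that concentration by the 24-hour urine volume, and claim increased excretion only if this daily amount rises.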